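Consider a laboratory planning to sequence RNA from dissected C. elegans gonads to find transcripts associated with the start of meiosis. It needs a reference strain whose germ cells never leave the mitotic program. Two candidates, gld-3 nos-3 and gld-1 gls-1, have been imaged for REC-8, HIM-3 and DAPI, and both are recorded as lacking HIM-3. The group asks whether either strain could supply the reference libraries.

The two strains are not interchangeable. The gld-3 nos-3 mutant is a suitable negative for entry, whereas gld-1 gls-1 germ cells enter meiosis without detectable HIM-3. Using the latter would put meiotic cells into the reference and could shrink the very differences being sought. When RNA regulators are removed, a marker can disappear even though its transition still takes place.

Classify the strains as follows before collecting RNA.

1. Dissect both candidates and wild type about 24 hours after mid-L4. Stain for phosphorylated SUN-1, REC-8 and DNA. The antibody must be phospho-specific, since premeiotic cells also contain SUN-1.

2. Confirm antibody activity in wild type and penetration in the mutants with an antigen such as GLH-2. Neither check proves that a mutant expresses a given marker, so the decision rests on agreement among independent readouts.

3. Search from the distal tip for a strong reduction in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Residual chromosomal REC-8 is expected.

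4. Record entry when nuclei past that point have phospho-SUN-1 at their envelopes, whatever the HIM-3 result. Lone stained nuclei are insufficient because dividing cells can also stain. Do not demand pachytene or gametes, since cells may enter meiosis and later abandon it.

5. Record no entry when nucleoplasmic REC-8 runs the whole length and both meiotic morphology and meiotic staining are absent. If REC-8 and shape suggest entry without marker staining, try a further marker.

6. Tabulate the positive fraction and markers for each strain, and choose a reference that is negative by all readouts.

Why HIM-3 goes missing is unknown, and the evidence is limited to one allele combination. Any additional candidate should therefore be tested with both meiotic markers.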